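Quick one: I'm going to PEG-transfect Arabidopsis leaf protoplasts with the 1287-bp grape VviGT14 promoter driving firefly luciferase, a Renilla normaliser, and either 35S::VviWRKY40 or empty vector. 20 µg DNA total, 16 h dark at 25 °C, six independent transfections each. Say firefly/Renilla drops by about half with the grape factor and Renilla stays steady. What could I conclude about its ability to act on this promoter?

You are testing a grape factor in Arabidopsis cells, so it will be working with the host's cofactors and alongside the host's own WRKYs. Could that background create the drop? The same regulators are present in the empty-vector transfections, so their baseline effect on the promoter is already accounted for. To mislead you, an Arabidopsis partner would have to give VviWRKY40 an activity it otherwise lacks. W-box recognition and the general transcription machinery are well conserved among flowering plants, and nothing here suggests such a partner. Since you are asking what the factor is able to do, Arabidopsis protoplasts are a suitable host.

The steady Renilla also tells you that the ratio fell because firefly fell, and argues against poorer transfection, cell death or a general shutdown of expression. With six independent transfections per group, a twofold change should stand clear of ordinary scatter. Show the individual ratios and give the fold change with a confidence interval.

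You could conclude that VviWRKY40 can repress the 1287-bp VviGT14 promoter in plant cells, reducing its activity by about half in this transient assay. That supports a role as a negative regulator of VviGT14. If you later want to claim that it acts by binding the promoter directly, that would take W-box mutations or a binding assay, but the repression result stands on the experiment you have described.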